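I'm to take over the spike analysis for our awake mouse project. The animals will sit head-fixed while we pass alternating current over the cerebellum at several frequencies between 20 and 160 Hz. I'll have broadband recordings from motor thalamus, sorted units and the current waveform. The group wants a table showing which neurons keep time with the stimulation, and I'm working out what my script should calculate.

A quick table of ordinary phase-locking values would mislabel any neuron firing equally at two opposite phases as unlocked, because the vectors cancel. Cerebellar stimulation can produce such firing in anesthetized rats. Whether it does in awake mice is unsettled, so I'll look.

At each frequency, I'll plot every unit's N phases θ and compute |mean(exp(iθ))| and |mean(exp(2iθ))|, the second of which aligns opposite peaks. I'll start by accepting units whose larger score tops 4.2/√N. Where the doubled score leads, I'll rule out artifact and spike loss in the raw traces before entering it in the table.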